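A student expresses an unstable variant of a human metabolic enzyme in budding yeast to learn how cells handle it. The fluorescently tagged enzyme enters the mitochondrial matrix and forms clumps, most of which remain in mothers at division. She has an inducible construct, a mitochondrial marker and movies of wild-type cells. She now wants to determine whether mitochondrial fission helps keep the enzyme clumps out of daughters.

**1. Most people would first delete DNM1 and count affected buds. Why is that inadequate?**

With fission gone, fusion joins the tubules into nets where matrix aggregates accumulate. This added route to retention can cancel or outweigh the defect she is looking for. Expressing inheritance per unit of mitochondrial volume does not help, because equal volumes of net and tubule carry unequal loads.

**2. What should she build and measure?**

Her decisive comparison is wild type against dnm1Δ fzo1Δ, which has tubules but no fission. She should add dnm1Δ mgm1Δ, believed to have a discontinuous matrix, to ask whether leftover clustering needs a connected interior. The single deletion serves only to show the effect of shape.

She should remove DNM1 first, since losing fusion first fragments mitochondria and costs them their DNA, and ideally introduce the enzyme last. Imaging about every ten seconds will verify tubular shape and absent fission.

Next she should induce for about 90 minutes to produce several clumps and follow each cell for 90 minutes or more. She should note clump number, average distance from their centroid, and location in net or tubule. Finally, she should score buds receiving any clump in 150–300 cells per strain, also comparing mothers that began with equal numbers.

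**3. How should she interpret the outcome?**

Delayed clustering with increased inheritance in dnm1Δ fzo1Δ would support a role for remodeling, and dnm1Δ mgm1Δ should be more extreme. She can assess diffusion with t = x²/(2D), using clump spacing x and the diffusion coefficient D relative to the organelle. If t greatly exceeds the wild-type clustering time, diffusion alone is unlikely to suffice.

She cannot single out fission, because fusion is missing too, and Mgm1 has a further role in cristae. These predictions derive from one model protein, so her movies must establish whether this enzyme behaves similarly.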